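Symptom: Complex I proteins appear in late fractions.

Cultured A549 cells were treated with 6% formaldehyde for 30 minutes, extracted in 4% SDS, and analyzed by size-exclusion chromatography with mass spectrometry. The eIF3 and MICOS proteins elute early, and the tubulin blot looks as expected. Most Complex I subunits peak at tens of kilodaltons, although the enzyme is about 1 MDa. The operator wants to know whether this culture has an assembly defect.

Such profiles arise when SDS releases subunits that fixation has not covalently joined. Complexes in or facing the mitochondrial matrix can fall apart while others survive. Tubulin reports only on the cytosol, and intact MICOS does not vouch for the matrix.

1. Confirm that extraction stayed at or below 37 °C and that heating to 95 °C came only after fractionation.
2. Calibrate in the 0.2% SDS running buffer, then divide each peak's apparent mass by its monomer mass. Ratios near one across the complex suggest dissociation, even when the profiles correlate.
3. Inspect the small mitoribosomal subunit, which is prone to the same failure.
4. Most importantly, separate a native extract of the same culture. If Complex I is intact there, crosslinking was probably insufficient. Use the native profiles, and do not report a defect from the SDS run.

Evidence for this pattern is narrow, and it is unknown whether reagent access or chemistry is responsible. Other formaldehyde concentrations or NHS-diazirine reagents are unproven remedies. Include a known matrix complex in any new titration.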